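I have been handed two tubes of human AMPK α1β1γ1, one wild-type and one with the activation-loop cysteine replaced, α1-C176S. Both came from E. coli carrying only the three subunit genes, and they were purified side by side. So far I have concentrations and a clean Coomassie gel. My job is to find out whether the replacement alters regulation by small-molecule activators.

My first thought is to titrate both straight away, but that assumes they differ by only one atom. What happened to them inside the bacteria? Neither met an upstream kinase, so Thr172 should be bare. Wild-type nevertheless autophosphorylates a little over half its β1-Ser108, while C176S apparently does not. That phosphate steadies the drug pocket, so a flat A-769662 curve could make me call a healthy mutant broken.

The evidence for this is slim, so I will begin by blotting equal amounts for total α1, total β1, pThr172 and pSer108, with CaMKK2-treated wild-type as my positive control. Of the untreated samples, only wild-type should show pSer108. I will also give the mutant AMP and A-769662 together, because synergy would show that it still works.

The step that matters most is making the phosphorylation equal. I will run both through a CaMKK2 and MgATP time course until both sites level off. I want mass spectrometry too, since the substitution could disturb pThr172 antibody binding. Only then can my titrations tell me about the side chain itself.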